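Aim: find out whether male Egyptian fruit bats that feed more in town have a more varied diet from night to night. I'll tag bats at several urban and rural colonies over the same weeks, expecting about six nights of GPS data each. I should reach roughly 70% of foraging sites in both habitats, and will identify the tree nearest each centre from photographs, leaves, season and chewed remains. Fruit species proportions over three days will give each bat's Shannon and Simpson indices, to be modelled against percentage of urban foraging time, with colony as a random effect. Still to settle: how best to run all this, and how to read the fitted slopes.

My first thought is that three days will miss rarely eaten fruits. But the window is the same for every bat, and both indices, especially Simpson, depend mostly on common foods. Missed species should lower the estimates most for varied feeders, slightly flattening a real slope. A spurious one would need rural bats to rotate foods much more slowly, which I can check against the six-night records.

I also wonder whether identification errors cancel. Picking the wrong tree in an orchard usually gives the right species, whereas in a mixed garden it can add a false one. Still, season and chewed remains should exclude most wrong neighbours, leaving too few mistakes to create a substantial trend. Likewise, equal 70% coverage could conceal different omissions, such as private gardens, but losing those would probably understate urban variety.

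I would go ahead, using the first three complete nights per bat, weighting species by feeding time, surveying promptly and prioritising heavily used sites. I would then refit using only trees confirmed by remains. With Simpson expressed as 1 − D, I expect both slopes to be positive, given the mixed planting in towns. That would mean that more urban males use a more diverse set of fruits over three days, although it would not separate preference from availability. A positive Shannon slope with a flat Simpson slope would point to extra minor foods. Since pooled indices ignore order, I would also compare species composition between consecutive nights before claiming nightly switching.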